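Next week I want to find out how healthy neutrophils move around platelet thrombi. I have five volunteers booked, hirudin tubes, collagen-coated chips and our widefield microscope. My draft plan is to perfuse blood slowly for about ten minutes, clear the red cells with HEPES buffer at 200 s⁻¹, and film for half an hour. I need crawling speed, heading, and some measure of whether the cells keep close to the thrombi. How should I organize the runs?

The buffer step has to go. In this preparation, healthy neutrophils crawl preferentially upstream, but that rinse slows them and removes the preference. Stopping the pump does the same. I would get clear movies of normal cells looking defective.

I'll coat with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C and use hirudin at 525 ATU/mL. The dyes can go straight into the blood, so imaging needs no rinse. Most importantly, whole blood must keep running at a wall shear rate of 100 s⁻¹ until the last frame. I shouldn't turn it up, since fewer donors show clear movement toward thrombi at 200 s⁻¹, and most cells travel downstream at 300 s⁻¹.

For each track, I'll extract speed, angle to the flow and distance to the nearest thrombus, comparing those distances with random tracks of matching length and speed. Most of my volunteers should show clear proximity, though perhaps not all.

I'm deleting the rinse and drawing enough blood to supply the entire recording.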